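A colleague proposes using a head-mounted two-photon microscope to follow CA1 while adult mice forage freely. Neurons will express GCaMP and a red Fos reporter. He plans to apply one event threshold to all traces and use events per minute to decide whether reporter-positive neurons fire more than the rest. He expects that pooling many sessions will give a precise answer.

The plan needs evidence that spikes are equally visible in both populations. After induction, Fos-GFP-marked cells in young mouse slices loaded with Cal-590 dextran show smaller peak ΔF/F for the same spikes. That is not established for GCaMP, this reporter or behaving adults, but it needs checking here. Weaker signals can slip below threshold with no change in firing, and pooling sessions cannot remove that bias.

He should patch and image both cell types in several animals, matching his preparation, temperature, indicator, optics and time after induction. Trains of 1, 3, 5, 7 and 9 spikes at 50 Hz will let him compare signal per spike and spike recovery at realistic noise.

Close agreement with narrow intervals supports shared settings for those conditions. Otherwise, he can divide the positive-to-negative ratio of integrated ΔF/F per second by the corresponding ratio per spike. This is a tentative remedy that assumes near-linearity and a calibration that holds during foraging.

If matched calibration and electrical recording are both impractical, he should report transient rate, amplitude, duration and integral, and drop the firing claim.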